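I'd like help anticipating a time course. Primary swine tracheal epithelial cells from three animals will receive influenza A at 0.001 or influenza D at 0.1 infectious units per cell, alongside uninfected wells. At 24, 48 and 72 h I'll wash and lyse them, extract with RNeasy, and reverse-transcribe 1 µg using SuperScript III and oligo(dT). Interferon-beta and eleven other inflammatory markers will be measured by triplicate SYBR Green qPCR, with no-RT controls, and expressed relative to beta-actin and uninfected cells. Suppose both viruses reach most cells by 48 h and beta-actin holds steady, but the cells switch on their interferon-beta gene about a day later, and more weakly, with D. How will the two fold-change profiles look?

Influenza can restrict host mRNA export and translation, so interferon-beta transcripts need not track secreted protein. That would matter for a claim about secretion, but you are asking when and how strongly the gene is expressed, which this assay measures, and steady beta-actin keeps the comparison fair.

Expect the influenza A curve to rise first and higher, plausibly starting by 24 h and reaching its peak or plateau around 48 h. Influenza D should stay nearer baseline initially, then climb about one sampling point later to a lower level, perhaps highest at 72 h. The gap may narrow late if A declines. Any interferon-driven markers should broadly follow the same order.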